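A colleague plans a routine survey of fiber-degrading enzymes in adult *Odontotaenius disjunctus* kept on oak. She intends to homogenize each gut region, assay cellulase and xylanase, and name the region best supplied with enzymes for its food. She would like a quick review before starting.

About four-fifths of this beetle's midgut activity stays with the wall when the contents are removed, while the hindgut loses little. Her homogenates will therefore favor the midgut, although the combined hindgut leads on contents, most clearly for xylanase.

She should slit every segment, open the midgut's peritrophic membrane, and collect the contents, wood included. After sonicating and spinning, she should assay both the supernatant and an extract of the pellet, adding them per gram of beetle. I recommend ranking on those sums, with the hindgut compartments combined and wall activity listed separately.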